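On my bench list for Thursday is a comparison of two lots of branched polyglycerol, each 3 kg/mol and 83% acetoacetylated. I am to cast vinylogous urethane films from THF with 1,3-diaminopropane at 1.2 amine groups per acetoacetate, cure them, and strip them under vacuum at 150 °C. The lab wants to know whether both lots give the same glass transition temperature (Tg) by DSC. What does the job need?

I'll dose both lots as written, with 24 µL of diamine in 288 µL of THF per 83 mg of polymer. The lasting drop in Tg that 1,3-diaminopropane causes in these networks comes at 2.4 or more amine groups per acetoacetate. My feed is 1.2, where it gives its highest Tg, so the large excess behind that drop is absent, whatever the mechanism. I'll cast, cure and strip as usual, read Tg from the second heating at 10 °C/min, and compare the two lots directly.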